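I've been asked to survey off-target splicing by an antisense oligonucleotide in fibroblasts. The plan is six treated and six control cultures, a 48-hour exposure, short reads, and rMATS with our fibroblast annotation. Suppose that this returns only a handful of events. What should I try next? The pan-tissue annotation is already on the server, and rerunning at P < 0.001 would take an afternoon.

The rerun would add possibilities without adding observations, and many of those possibilities describe things my sample doesn't contain. A statistical test won't object to that. It asks whether the numbers assigned to a candidate move, and they can move for an absent candidate, probably because it has pieces in common with a real one.

If the oligonucleotide shifts a fibroblast junction that also belongs to a kidney isoform, I could get a significant event with one imaginary path. I'd be hoping for a longer list, so I might easily call that better sensitivity, and we might reject a useful compound for off-targets it doesn't have.

Still, the rerun is worth doing. rMATS builds events from whatever isoforms I supply, and unexpressed ones are known to be able to add real calls along with false structures. Since P < 0.001 won't remove all the false ones, I need separate evidence for both paths of each event.

I'll keep the alignments fixed, match the outputs by coordinates with label swaps allowed, and mark the new calls. Lacking long reads, I'll require split reads at every defining junction, checking a cassette exon's two inclusion junctions individually. I'll pool treated and control cultures, since a true off-target product may appear only after treatment. That filter is unproven, so anything that could decide the compound's fate goes to RT-PCR.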